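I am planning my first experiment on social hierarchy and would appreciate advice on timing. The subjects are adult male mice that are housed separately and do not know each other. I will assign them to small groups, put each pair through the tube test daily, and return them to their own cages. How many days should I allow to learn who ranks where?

Allow about two weeks, and spend the first on territorial encounters. With tube contact alone, expect the order to be changing still on day seven.

Place every male in each groupmate's home cage, with the owner present, for 30 to 60 minutes. His defensive time divided by both animals' combined defensive time forecasts rank better than fighting or size, with higher values meaning lower status. Follow with at least seven days of twice-daily tube round robins. Not every lab sees this pattern, so accept your ranks only after four rounds without change.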